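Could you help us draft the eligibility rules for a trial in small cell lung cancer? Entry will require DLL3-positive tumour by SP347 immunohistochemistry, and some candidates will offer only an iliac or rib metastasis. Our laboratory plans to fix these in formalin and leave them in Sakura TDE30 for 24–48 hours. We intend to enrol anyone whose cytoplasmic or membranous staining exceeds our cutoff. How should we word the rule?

Make eligibility conditional on validated processing, because yours could misclassify patients in both directions. In cell blocks, this exposure weakens genuine staining. It can also stain the membranes of negative cells, though the evidence is one cell line, without measurements. Whether bone biopsies behave similarly remains open.

Specify Kristensen solution for long decalcifications: equal volumes of 8 N formic acid and 1 N sodium formate. Cell blocks show no detectable loss after 24–48 hours in it.

Before screening, fix known negative and low-positive tissues in formalin for 24 hours and divide them. Decalcify one half of each for your maximum permitted time, and stain it beside its undecalcified partner with SP347 and a negative reagent control. Staining gained by the negative indicates false positives, while staining lost by the low-positive undermines weak and negative calls. Test TDE30 too if you will accept such blocks.

If it produces false staining, try reporting membranous-only cases as indeterminate. Don't call them negative, since real DLL3 also occupies the membrane.

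Apply your cutoff when both controls are unchanged. Otherwise, defer membranous-only, weak and negative cases until you can stain better-preserved tumour.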